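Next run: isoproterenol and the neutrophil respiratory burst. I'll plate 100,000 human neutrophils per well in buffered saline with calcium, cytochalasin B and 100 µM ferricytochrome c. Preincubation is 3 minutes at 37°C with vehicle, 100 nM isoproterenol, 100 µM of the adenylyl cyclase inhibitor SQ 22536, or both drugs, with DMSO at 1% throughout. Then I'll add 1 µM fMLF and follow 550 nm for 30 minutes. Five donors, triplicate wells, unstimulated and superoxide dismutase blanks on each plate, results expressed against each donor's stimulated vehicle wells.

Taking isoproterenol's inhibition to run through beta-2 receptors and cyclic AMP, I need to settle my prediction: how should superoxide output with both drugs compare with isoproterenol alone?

My starting logic is that isoproterenol raises cyclic AMP, cyclic AMP suppresses the burst, and blocking the cyclase should restore it. That last step assumes SQ 22536 actually blocks the cyclase in these cells.

SQ 22536 is an adenine derivative acting at the P-site, and it earned its reputation in preparations such as platelets. Its potency depends on the isoform, being best against types 5 and 6 and considerably weaker against several others. Human neutrophils appear to rely largely on other isoforms, notably 7 and 9, and type 9 is particularly insensitive to P-site inhibition. I therefore can't assume that 100 µM shuts down cyclic AMP production in an intact neutrophil.

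How much block would I need? Isoproterenol at 100 nM is near the top of its inhibitory range, and a modest rise in cyclic AMP is enough to restrain the fMLF response. I would probably have to remove most of that rise to see a clear rescue. Weak, partial inhibition won't do it, especially when the inhibitor gets no head start on an agonist that acts within seconds.

I also wonder what 100 µM of an adenine analogue does besides its intended job. Any off-target suppression of the burst would push the combination lower. I can't size that confidently, but the SQ 22536-only wells will reveal it, so I should also compare the combination against those wells.

My prediction is that superoxide output with both drugs will stay about as suppressed as with isoproterenol alone, possibly somewhat lower, with little or no recovery towards vehicle. That would be compatible with a beta-2 and cyclic AMP mechanism, because the inhibitor is likely to fail here. To interpret it, I would measure cyclic AMP with and without SQ 22536 under the same conditions, and use ICI 118,551 to test the receptor's role separately.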